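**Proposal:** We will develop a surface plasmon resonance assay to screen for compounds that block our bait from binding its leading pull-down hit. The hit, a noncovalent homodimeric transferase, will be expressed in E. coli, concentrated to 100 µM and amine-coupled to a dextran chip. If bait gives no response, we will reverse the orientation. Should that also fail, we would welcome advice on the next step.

**Review:** The assay depends on a single recognition event, in a target whose parts are packed together. Packing can put a site out of reach, and then plenty of protein yields little signal. Clumps of huntingtin, for instance, look hollow with one antibody and solid with another, probably because the first one's site is less available inside.

Your transferase has an inside too, where its subunits meet. The pull-down may have captured unpaired subunits, which will be scarce in the concentrated preparation, and reversing the orientation does nothing to separate the pairs. You might abandon a usable screening target.

Please add a monomer test. The evidence is limited, but a dimer that is negative both ways can bind once dissociated, apparently through the uncovered interface. Couple at low density with light activation, and note the response. Apply 10 mM glycine for 30–60 seconds, beginning at pH 3 and going toward pH 2 only as necessary. Require the immobilized response to fall by half, then repeat the bait injections at 0.05–25 µM. Because acid can make proteins sticky, check that unrelated analytes don't bind and that bait ignores an unrelated acid-treated protein. If specific, dose-dependent binding appears, develop the screen on that monomer surface.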